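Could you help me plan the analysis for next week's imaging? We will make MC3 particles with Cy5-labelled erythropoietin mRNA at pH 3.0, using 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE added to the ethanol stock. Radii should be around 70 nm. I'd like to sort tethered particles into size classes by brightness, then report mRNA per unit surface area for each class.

Change the recipe first: replace half your DMPE-PEG with 0.35 mol% Atto-488-DMPE-PEG, whose brightness follows area. Premixed Rhod-DOPE looks like a shell marker, but it reports volume in your particles, so Cy5/rhodamine will be nearly constant across size classes.

Assign the classes from the cube root of corrected rhodamine brightness. A threefold brighter spot has about 1.44 times the radius, whereas a square root would overstate it as 1.73.

Then report Cy5/Atto-488 as relative mRNA per area, and Cy5/rhodamine as relative mRNA per volume.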